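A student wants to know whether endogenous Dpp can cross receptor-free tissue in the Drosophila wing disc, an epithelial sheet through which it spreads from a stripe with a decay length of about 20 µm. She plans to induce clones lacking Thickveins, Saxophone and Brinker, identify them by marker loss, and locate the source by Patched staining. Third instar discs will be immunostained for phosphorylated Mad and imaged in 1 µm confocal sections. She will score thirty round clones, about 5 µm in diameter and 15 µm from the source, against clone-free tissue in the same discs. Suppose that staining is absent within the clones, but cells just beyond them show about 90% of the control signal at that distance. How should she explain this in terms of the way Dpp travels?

She can conclude that Dpp reaches cells behind a small receptor-free clone, but she cannot tell whether it went through the clone or around it.

The disc is a two-dimensional sheet, and a clone 5 µm across is only about two cells wide, a quarter of the decay length. Dpp arrives from an extended stripe and can spread sideways through normal tissue. Skirting the clone adds at most a few micrometres to its path. As a rough guide, an extra 2 µm leaves exp(−2/20), or about 90%, of the signal. Nearly normal staining behind the clone is therefore expected even if Dpp cannot cross it at all. The absence of phosphorylated Mad inside confirms only that those cells cannot respond.

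Both extracellular diffusion and receptor-dependent transport from cell to cell fit this result. To separate them, she needs clones extending parallel to the source for several decay lengths, or responsive cells completely enclosed by mutant tissue, so that a detour cannot supply the signal.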